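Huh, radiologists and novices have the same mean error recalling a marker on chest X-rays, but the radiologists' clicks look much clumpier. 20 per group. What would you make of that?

My bet is that the radiologists are trading scatter for bias. Coding the marker relative to anatomy would pull their clicks towards shared landmarks, while novices miss by the same distance in less consistent directions.

To check, split each target's squared error into the squared offset of the group's mean click and the scatter around it. I'd expect larger offsets and less scatter in radiologists. Compare groups by permuting participants, and plot individuals first, since a few people clicking the same spots can create clumps.

Then see whether the offsets point towards structures such as the hila or rib crossings, ideally marked by someone who hasn't seen the clicks. If they do, try inverted films and nonmedical images next. A shrinking group difference would support expertise, while an unchanged one suggests a general strategy.

To map the attracting regions later, pass each click on as another group member's target, repeatedly, so shared biases accumulate. Fitting a few prototypes can miss or merge them.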